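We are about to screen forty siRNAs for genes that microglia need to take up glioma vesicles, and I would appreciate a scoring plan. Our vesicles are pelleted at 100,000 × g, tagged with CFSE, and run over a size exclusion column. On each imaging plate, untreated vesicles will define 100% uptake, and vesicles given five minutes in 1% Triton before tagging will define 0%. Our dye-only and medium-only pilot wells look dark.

Test your zero before ordering the screen. Material treated this way can produce puncta about as strongly as untreated material. Your scoring denominator would then approach zero, turning noise into apparent hits. The dark pilot wells offer no protection, because they contain neither glioma vesicles nor glioma protein aggregates, both of which can retain CFSE through the column.

Split several independent preparations and dose equal eluate volumes. Calculate 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval, and use a dilution series to confirm sensitivity. Above all, compare the eluates themselves by electron microscopy, fluorescence, and particle counting. If bilayers survive, try a larger detergent volume and longer exposure. If you find fluorescent particles without bilayers, try a density gradient. These remedies are unproven, and preparations may differ, so repeat the checks.

Use Triton as zero only once the labeled particles are demonstrably gone. Otherwise, anchor the scale to dye-only wells and describe hits as genes affecting cell-associated CFSE-labeled material, since some could govern aggregate clearance.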